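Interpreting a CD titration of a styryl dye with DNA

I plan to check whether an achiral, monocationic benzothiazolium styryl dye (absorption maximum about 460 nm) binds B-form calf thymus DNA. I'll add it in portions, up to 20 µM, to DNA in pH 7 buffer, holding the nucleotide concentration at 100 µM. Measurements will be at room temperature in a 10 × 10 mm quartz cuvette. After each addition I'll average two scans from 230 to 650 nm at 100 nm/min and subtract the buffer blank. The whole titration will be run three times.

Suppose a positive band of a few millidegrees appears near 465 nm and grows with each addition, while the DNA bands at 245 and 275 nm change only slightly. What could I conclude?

Circular dichroism is the difference in absorption of left and right circularly polarised light, so a band needs a chromophore that is chiral or held in chiral surroundings. DNA provides the chirality but does not absorb at 465 nm. The dye absorbs there but is achiral, and acquires a signal when it sits in a defined orientation on the helix and its transition couples with those of the bases.

Could free dye, accumulating with each addition, produce the growing band by itself? It would need a net handedness to do so. Any twisted conformations occur equally in both mirror-image forms and cancel, and ordinary buffer favours neither. Free dye therefore adds absorbance but no CD.

You could conclude that the dye binds DNA. A few millidegrees is a normal size for an induced band, its position matches the dye's absorption, and its growth reflects increasing amounts of bound dye. The small changes at 245 and 275 nm indicate that the helix remains essentially B-form.

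A single positive band, without a positive and negative couplet, is consistent with dye bound mainly as monomers. It fits minor-groove binding, although intercalators can also give weak positive bands, depending on their orientation between the base pairs. If you want the binding mode as well, viscometry or flow linear dichroism would distinguish these. For your question of whether it binds, the reproducible induced band is sufficient.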